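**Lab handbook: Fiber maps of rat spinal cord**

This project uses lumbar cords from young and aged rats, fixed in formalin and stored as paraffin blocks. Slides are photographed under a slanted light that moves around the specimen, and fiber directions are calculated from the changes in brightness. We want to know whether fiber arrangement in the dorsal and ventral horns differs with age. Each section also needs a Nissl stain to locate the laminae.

Perform computational scattered light imaging **before removing the paraffin**. The horns are gray matter, whose orientations fade into noise after xylene. The routine order of dewaxing, staining and then imaging recovers only some of them.

1. Cut sections at about 5 µm, float them onto slides, and dry them. Stay below the wax's melting point as a precaution.
2. Keep them away from xylene, alcohols, stains and solvent-based mountants. Wax probably strengthens the refractive index contrast that makes fibers scatter.
3. Clean the exposed glass, because dust and scratches cause artifacts.
4. Choose the exposure on the waxed section and hold it across angles. It may be around ten times shorter than for stained slides, whose settings can saturate the camera.
5. Illuminate at about 45° and image every 10–15° through a full turn to sample each pixel's angular profile.
6. Divide every image by a blurred, normalized diffuser image from the matching angle to correct uneven lighting.
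7. Find peaks roughly 180° apart. Fibers scatter perpendicular to their length, so each pair gives an in-plane orientation of (φ₁ + φ₂)/2, modulo 180°. Several pairs indicate crossings.
8. Inspect the horns for clear pairs and coherent directions that repeat in adjacent sections. Good signal in the white columns does not establish sensitivity in the horns.
9. Only then dewax, stain and rescan for anatomy. Confirm that white matter directions agree between scans, since staining should not change them.
10. Compare age groups using the scans made in wax. Otherwise, signal lost in processing could pass for fiber loss.

Support for the gray matter advantage is thin and its mechanism is unconfirmed, so check it against a dewaxed neighboring section. The maps also cannot separate axons from other oriented structures.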